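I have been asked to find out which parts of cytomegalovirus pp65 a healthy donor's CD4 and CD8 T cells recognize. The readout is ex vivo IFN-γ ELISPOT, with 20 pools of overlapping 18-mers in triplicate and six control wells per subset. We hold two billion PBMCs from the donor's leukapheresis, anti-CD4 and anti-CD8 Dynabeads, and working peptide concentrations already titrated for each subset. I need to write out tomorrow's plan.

CD8 cells still respond to peptide while attached to their selection beads, without added antigen-presenting cells. Given enough 18-mer, they make about as many spots as CD4-depleted PBMCs. That matters when blood is short, because one anti-CD8 separation then supplies bound cells for the CD8 assay and unbound cells for the CD4 assay, halving the sample needed.

Am I short of cells? Each subset needs 20 × 3 + 6 = 66 wells. At 500,000 starting PBMCs per well, two separate depletions use 66 million cells. The leukapheresis gave two billion, so discarding the bound cells costs me no pool and no replicate. I will do the ordinary depletions, which also spares me validating a new format.

1. I will take two portions of 40 million viable PBMCs, leaving a margin for pipetting, and suspend them in cold PBS with 2% serum.
2. I will add washed anti-CD8 beads to one and anti-CD4 beads to the other, then rock them at 4°C, following the manufacturer's amounts and times.
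3. I will collect the unbound cells on the magnet, clear them a second time, and discard the beads. The CD8-depleted portion reports CD4 responses, and the CD4-depleted portion reports CD8 responses.
4. I will check by flow cytometry that each depletion exceeds 95%.
5. I will pellet each portion, resuspend it in 8 ml of medium, and plate 100 µl per well.
6. I will add the pools at our established concentration for each subset, since CD8 cells can need considerably more 18-mer than suits CD4 cells. Each subset also gets three matched DMSO wells and three positive controls.
7. I will incubate for 24 hours, develop the plates, subtract background, and report spots per 500,000 starting PBMCs.

That covers the whole panel with 4% of our stock.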